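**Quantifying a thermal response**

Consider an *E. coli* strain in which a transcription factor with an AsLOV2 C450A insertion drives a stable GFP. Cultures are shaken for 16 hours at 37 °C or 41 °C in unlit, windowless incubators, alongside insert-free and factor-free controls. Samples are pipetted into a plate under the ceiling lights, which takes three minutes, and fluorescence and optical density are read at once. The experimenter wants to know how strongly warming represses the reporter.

Light matters to a C450A hybrid when exposure is prolonged. A night of continuous blue light at only about 6 W/m² can inactivate it despite the missing cysteine, lowering the 37 °C signal and concealing the thermal response. These cultures, however, made their GFP in darkness. Three minutes of room light is a very small dose, and it arrives after the reporter has accumulated. The ordinary calculation therefore applies.

Subtract the medium blanks and divide each fluorescence reading by its optical density. Average the replicates, then calculate:

Fold repression = (fluorescence/OD at 37 °C) ÷ (fluorescence/OD at 41 °C)

Repeat this for the insert-free control, which reveals any general effect of warming on the factor or the reporter. Use the factor-free strain to locate background. If the hybrid drops toward that level at 41 °C while the insert-free control remains high, report the ratio as thermal switching conferred by the insertion. No correction for the pipetting step is needed, and there is no reason to repeat it in a darkroom.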